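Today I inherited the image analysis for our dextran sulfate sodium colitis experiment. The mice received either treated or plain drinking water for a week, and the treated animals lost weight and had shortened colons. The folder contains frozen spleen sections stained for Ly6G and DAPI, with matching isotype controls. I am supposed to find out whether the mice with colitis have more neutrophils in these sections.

Ly6G in a colitis experiment makes me pause, because distal colonocytes in mice express it themselves. In sections of that part of the gut, I would need an independent neutrophil marker and an epithelial stain to separate the two. These sections are spleen, however, and contain no colonic epithelium. Ly6G is an appropriate marker here, and the slides can be counted as they are.

I will have the filenames coded, check background against the isotype controls and apply one threshold to all images acquired with the same settings. Then I will sample fields systematically across each section, so that I don't favour the red pulp, where most neutrophils sit. Each Ly6G-positive cell with a nucleus counts once, and I will inspect crowded patches to make sure the software separates touching cells.

Dividing the count by the area examined gives one density per mouse for the group comparison. Some positive cells in the healthy animals are expected, since a normal spleen contains neutrophils. No additional staining is needed.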